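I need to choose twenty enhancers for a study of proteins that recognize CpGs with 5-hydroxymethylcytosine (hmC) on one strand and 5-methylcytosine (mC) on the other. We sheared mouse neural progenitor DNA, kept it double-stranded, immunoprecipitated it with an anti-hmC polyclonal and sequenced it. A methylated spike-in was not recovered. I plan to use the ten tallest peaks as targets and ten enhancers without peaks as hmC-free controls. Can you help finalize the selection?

Both halves of your selection depend on which strand pairings the antibody sees. A polyclonal can capture hmC/mC and hmC/hmC yet barely bind hmC/C, even at high concentration. Your tall peaks could then be hmC/hmC, and your empty enhancers could carry plenty of hmC/C. The spike-in does not settle this, because mC can promote recognition of the opposite hmC while mC/mC itself goes unbound. The evidence is confined to one polyclonal and short synthetic DNA, so begin with your own lot.

1. Prepare labelled, otherwise identical single-CpG duplexes bearing hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Use excess unlabelled strand, since leftover labelled strand can imitate duplex binding. Include single-stranded hmC DNA as a positive control.
2. Combine about 0.75 nM probe with antibody at 1:100 and 1:200 and a few micromolar nonspecific competitor duplex. Incubate overnight at 4°C and separate on a cold native gel.
3. Titrate the antibody and calculate fraction bound as shifted/(shifted + free). Give most attention to hmC/mC versus hmC/C, which contain equal hmC. If hmC/C binds much less and mC/mC is negligible, missing peaks cannot establish absence of hmC.
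4. Repeat the immunoprecipitation on fully denatured DNA alongside an IgG control. Separating the strands removes the partner effect, along with all pairing information.
5. Capture native DNA separately with the MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. It favours hmC/mC roughly 10-fold over mC/mC, 50-fold over hmC/hmC and more than 100-fold over hmC/C and mC/C.
6. Because mC/mC is abundant, run a parallel capture after T4 β-glucosyltransferase treatment, which blocks binding to hmC/mC. Regard surviving peaks as possible background.

Choose targets that are enriched in step 4 and have an MECP2 peak that disappears on glucosylation. Choose controls with good input coverage but no enrichment over IgG in step 4, and describe them as having no detectable hmC.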